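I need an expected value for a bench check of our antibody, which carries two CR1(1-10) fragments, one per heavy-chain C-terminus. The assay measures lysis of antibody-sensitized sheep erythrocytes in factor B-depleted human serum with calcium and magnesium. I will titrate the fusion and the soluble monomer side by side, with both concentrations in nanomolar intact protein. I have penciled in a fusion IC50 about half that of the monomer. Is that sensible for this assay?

Counting domains predicts double the potency, and its flaw is that it misses the roughly 6- to 12-fold advantage in alternative-pathway assays, probably caused by bivalent binding to clustered C3b. Your serum lacks factor B, however, so alternative-pathway convertases cannot form. You are measuring classical activity alone, where this format is approximately additive. Go ahead as planned. Divide the monomer IC50 by the fusion IC50 from the same plate and expect about two. Use 1-3 as a provisional range until repeated runs of verified material define your own.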